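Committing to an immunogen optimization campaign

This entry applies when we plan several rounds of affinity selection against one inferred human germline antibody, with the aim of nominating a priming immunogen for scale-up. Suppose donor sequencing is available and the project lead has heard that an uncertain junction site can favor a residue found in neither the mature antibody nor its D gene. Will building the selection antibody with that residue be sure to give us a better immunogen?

No. It gives a workable antibody, but better immunogens remain unproven.

1. Search unexposed donors' same-length HCDR3s with the reverted D-to-end pattern, wildcarding the site. A third residue wins in PG9-like loops, and other families need checking.
2. Count clonotypes once per donor, so that large clones cannot decide the result.
3. Build with the residue that leads across donors, because either obvious choice could misrepresent their B cells.
4. Test diverse natural precursors, since even tight binders can miss them. Scale up only candidates that pass.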